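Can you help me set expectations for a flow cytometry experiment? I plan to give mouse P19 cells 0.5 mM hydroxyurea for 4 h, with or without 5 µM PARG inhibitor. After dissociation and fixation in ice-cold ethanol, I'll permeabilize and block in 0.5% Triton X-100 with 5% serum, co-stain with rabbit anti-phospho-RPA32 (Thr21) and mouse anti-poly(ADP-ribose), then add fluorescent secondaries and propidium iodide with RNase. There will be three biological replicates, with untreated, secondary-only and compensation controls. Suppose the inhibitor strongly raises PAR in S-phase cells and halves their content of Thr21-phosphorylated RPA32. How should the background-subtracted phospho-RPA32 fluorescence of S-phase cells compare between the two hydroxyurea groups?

Let's follow the signal from epitope to detector. Ethanol fixes the proteins in place, Triton gives the antibodies access, and with antibody in excess, fluorescence should scale roughly with the phosphorylated RPA32 in each cell. Propidium iodide lets us compare the same DNA-content window in both groups, and four hours of treatment should leave plenty of cells in it.

We might wonder whether anti-PAR antibodies crowding stalled forks could block the phospho-RPA32 antibody. To imitate a twofold drop, they would have to hide about half the epitopes, and to distort our result appreciably they would still need to hide a sizeable share. That requires PAR within roughly an antibody's length of much of the RPA. But RPA coats extended stretches of single-stranded DNA, while PAR is a flexible polymer attached largely to PARP1, histones and other proteins. Sharing a fork does not imply that much overlap, and we add both primaries together, so anti-PAR gets no head start. Substantial masking is unlikely, and staining one aliquot without anti-PAR would settle it if needed.

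Next we consider what our subtraction removes. The secondary-only control covers autofluorescence and secondary binding, but leaves any nonspecific binding of the rabbit primary. If that made up a fifth of the hydroxyurea-only signal, a true halving would read as 0.6. With reasonable induction over untreated cells, this is a small shift. Bright PAR staining could also spill into the phospho-RPA32 channel, but the different host species and our compensation controls deal with cross-talk, provided the controls are at least as bright as the samples.

We should therefore expect S-phase cells given hydroxyurea plus PARG inhibitor to show about half the background-subtracted phospho-RPA32 fluorescence of those given hydroxyurea alone, measured on a linear scale. The ratio may sit slightly above 0.5 because of residual background, and the rise in PAR should not materially alter it.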